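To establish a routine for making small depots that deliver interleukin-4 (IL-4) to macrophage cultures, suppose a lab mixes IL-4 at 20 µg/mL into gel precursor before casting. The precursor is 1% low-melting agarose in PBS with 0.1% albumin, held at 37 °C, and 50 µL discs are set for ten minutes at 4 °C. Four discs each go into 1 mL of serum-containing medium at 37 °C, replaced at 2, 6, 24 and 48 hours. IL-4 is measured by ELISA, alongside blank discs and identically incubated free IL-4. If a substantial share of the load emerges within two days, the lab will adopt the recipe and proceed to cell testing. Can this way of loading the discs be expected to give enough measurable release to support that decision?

Each 50 µL disc holds 1 µg of IL-4, so complete release into 1 mL would give about 1 µg/mL. Even 1% of that is 10 ng/mL, far above ordinary ELISA detection limits. I have plenty of signal, and the samples will need the usual serial dilution.

Could casting damage the protein? Low-melting agarose stays liquid at 37 °C, so the IL-4 never meets hot gel. Setting involves no reactive crosslinker, and ten minutes at 4 °C is gentle. Albumin limits losses to plastic during mixing, as serum does afterwards.

Next I wonder whether the gel could hold on to it. IL-4 is about 15 kDa and a few nanometres across, whereas pores in 1% agarose are on the order of 100 nm. It is a basic protein, but agarose carries little charge, and physiological salt should screen weak attraction to residual sulfate. I see no mechanism for retaining most of the load.

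That leaves timing. If I take a disc 1–2 mm thick and a diffusion coefficient near 10⁻⁶ cm²/s, the characteristic release time is about an hour or less with both faces exposed, and up to four or five hours with one face against the well. The medium has twenty times the disc's volume, so equilibrium leaves only about 5% inside, and each change draws out more. I therefore expect much of the load by 6 hours and most by 24. That would be a poor fit for week-long delivery, but the criterion is substantial release within two days.

Decay in medium could lower the apparent recovery, but the identically incubated free IL-4 will show that, and the blank discs cover assay background.

I expect ample, easily measured release to support the decision, and I would go ahead as planned.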